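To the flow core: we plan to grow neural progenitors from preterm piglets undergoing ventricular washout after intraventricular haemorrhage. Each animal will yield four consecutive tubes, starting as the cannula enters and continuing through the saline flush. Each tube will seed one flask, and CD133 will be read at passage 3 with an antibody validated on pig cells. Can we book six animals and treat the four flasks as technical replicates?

Species cross-reactivity is the usual concern with such a booking, but your antibody's validation covers it.

Our hesitation is that your replicates are successive stages of emptying and rinsing one space. Whatever has collected in that space is likely to come out at the start, leaving later portions with a different mix of cells. Differences among them would then be systematic.

In preterm human infants with severe haemorrhage, cerebrospinal fluid drawn before irrigation gives cultures with more than twice the CD133-positive fraction of lavage cultures, probably for that reason. Three passages do not even them out. For piglets this is only a suspicion, but if it holds, averaging your four flasks will understate the purity available from tube one and make your technique look erratic. You might then budget for extra animals to overcome scatter that came from the collection order.

Please collect the undiluted fluid in its own tube before any saline enters, and keep the flush out of it. Make your technical replicates by mixing that sample and dividing it, with the animal as the biological unit. For the first few piglets, also grow the flush separately and bring us both cultures at the same passage. If pigs behave like infants, the first draw should be consistently richer. Use the variation among first-draw cultures to decide whether six animals are enough.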